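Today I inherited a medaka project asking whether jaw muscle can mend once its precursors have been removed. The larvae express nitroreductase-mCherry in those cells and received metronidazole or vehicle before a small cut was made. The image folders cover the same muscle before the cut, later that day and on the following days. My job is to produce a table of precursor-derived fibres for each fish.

I can't simply tally red fibres. In zebrafish larvae, injured fibres can briefly turn red after ablation, probably by absorbing mCherry from dying cells, with no fusion involved. That needs checking in medaka, so I will follow each fibre through the folders. Those red before the cut get their own column. Those that redden within hours, only at treated cuts, and then fade get excluded and reported as probable uptake. Only fibres gaining lasting label when the vehicle fish show repair enter my count. Otherwise I could credit dead precursors with mending muscle.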